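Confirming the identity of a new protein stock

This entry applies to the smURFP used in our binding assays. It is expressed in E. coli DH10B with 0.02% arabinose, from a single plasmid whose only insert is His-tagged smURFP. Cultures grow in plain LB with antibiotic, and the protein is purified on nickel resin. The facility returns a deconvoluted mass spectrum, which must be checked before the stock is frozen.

Induction strength affects biliverdin loading when heme oxygenase is co-expressed. These cultures have neither the oxygenase nor added pigment, so expect unloaded protein at any induction level and do the standard check.

1. Calculate the average chain mass from the sequence, including the tag, because denaturation separates the dimer.
2. Allow for loss of the initial methionine, about 131 Da, because E. coli often removes it.
3. Accept the stock if the main peak matches within the facility's tolerance, since no chromophore mass needs adding.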